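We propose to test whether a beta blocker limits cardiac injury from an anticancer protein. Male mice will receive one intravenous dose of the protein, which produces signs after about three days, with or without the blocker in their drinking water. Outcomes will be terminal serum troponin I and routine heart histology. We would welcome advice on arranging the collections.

Review. Your visible outcome lags days behind its trigger, and a short-lived indicator can disappear in that time. In bacteria making brown pyomelanin, the pigment's precursor can be gone from a fully darkened culture, probably through oxidation.

Waiting for sick mice resembles waiting for dark cultures. Troponin can be high during apparent health and normal during illness despite persistent damage, probably because release diminishes. You could then miss real protection.

Collect at about 24 and 48 hours, adding 6–8 if feasible, with identically bled vehicle controls. Laboratories differ over whether troponin declines after 36 hours or stays raised at 48, so first check the course without the blocker. Routine histology may not rescue a mistimed bleed, so also fix heart in glutaraldehyde for electron microscopy.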